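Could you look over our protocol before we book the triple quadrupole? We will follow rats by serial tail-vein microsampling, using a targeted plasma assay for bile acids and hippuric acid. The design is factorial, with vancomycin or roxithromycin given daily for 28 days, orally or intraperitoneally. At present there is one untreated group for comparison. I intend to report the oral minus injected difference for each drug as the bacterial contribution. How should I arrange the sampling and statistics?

That difference measures the bacterial contribution only if injection leaves the bacteria alone, so make testing this your first aim. Roxithromycin enters the gut after injection. Even vancomycin, which is poorly absorbed and mainly excreted in urine, can produce an oral-like plasma pattern when given repeatedly into the peritoneum. Subtraction could cancel much of the effect you want, however precise the assay.

1. Write down separate predictions. Hippuric acid should fall in all four arms, by up to roughly fivefold orally. Secondary bile acids should also fall, usually less after injection. Taurine-conjugated primary bile acids track gut exposure more selectively and should rise with oral dosing and injected roxithromycin. A flat response to injected vancomycin does not clear that arm.

2. Add oral and intraperitoneal vehicle groups, and keep the untreated animals.

3. Sample on days 7, 14 and 28, at the same hour after the same fast. Choose group sizes from pilot variance, since cholic acid can span a thousandfold among controls while technical variation is around 10%.

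4. Collect feces from all arms for drug concentration and community profiling. Metabolites can move even when overall composition barely changes.

5. Calculate log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects and rat as a random effect, then contrast each arm with its own vehicle.

6. Cluster the contrast t-values of responsive metabolites by Ward's method. If an injected arm joins the oral arms and several secondary bile acids are repeatedly low, do not subtract it. Report its vehicle contrast separately.

7. Examine kidney injury markers before calling the hippuric acid change bacterial. Vancomycin can be nephrotoxic, and making hippuric acid requires host glycine conjugation.

These predictions have a narrow basis in male rats, and biliary delivery of vancomycin remains a hypothesis. Your fecal measurements will provide the direct check on gut exposure.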